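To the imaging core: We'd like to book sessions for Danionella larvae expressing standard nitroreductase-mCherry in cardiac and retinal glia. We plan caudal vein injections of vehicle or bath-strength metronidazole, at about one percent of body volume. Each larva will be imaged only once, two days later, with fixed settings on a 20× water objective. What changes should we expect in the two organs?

Thanks for the details. Bleaching is the usual concern when people measure signal loss, but a single session at fixed settings treats both groups alike.

What catches our attention is that one of your tissues sits directly downstream of the needle and the other does not. Material carried by a current arrives nearby while still concentrated, and thins out as it travels. Equally sensitive cells can therefore have different fates, which no single figure for the whole animal will predict.

In your larvae, the heart should see the injected drug before the eye does. If you assumed a hundredfold dilution everywhere, you might cancel a workable experiment. If you assumed that a drug which penetrates the retina must also ablate it, you might dismiss a selective result as an imaging fault.

Our tentative expectation is a dimmer heart and little change in the eye. In larval zebrafish this route can produce just that, giving selectivity that the promoter does not, probably through first-pass exposure. We can't promise that it transfers to Danionella, or say how large the loss would be.

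Please book a dose pilot with about eight larvae per group, imaging both organs in each. We will subtract background and report 1 − treated mean / vehicle mean. If neither organ changes, try daily injections, and if both decline, reduce the dose. To establish retinal sparing, size the follow-up groups as 16 × (standard deviation / smallest important difference)², and check that the confidence interval excludes that much loss.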